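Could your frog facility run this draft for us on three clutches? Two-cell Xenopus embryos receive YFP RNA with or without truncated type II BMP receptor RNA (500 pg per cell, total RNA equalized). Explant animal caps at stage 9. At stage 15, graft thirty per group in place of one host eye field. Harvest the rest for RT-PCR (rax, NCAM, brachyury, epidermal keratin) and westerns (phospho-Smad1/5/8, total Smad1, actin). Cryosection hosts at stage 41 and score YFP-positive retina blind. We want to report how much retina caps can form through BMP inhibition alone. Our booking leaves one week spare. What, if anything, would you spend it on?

The draft covers much of the path from injection to retina. Phospho-Smad1/5/8 reports BMP suppression, NCAM and keratin distinguish neural from epidermal fate, and rax indicates eye-field character. YFP separates donor retina from host regeneration, while equalized RNA, three clutches and blind scoring address injection load, clutch variation and observer bias.

What supports the word "alone", though? A truncated type II receptor works by forming unproductive complexes with ligands and partner receptors, some of which are shared across the TGF-β family. At 500 pg per cell, it risks dampening Activin/Nodal signalling through Smad2 as well. Reduced Smad2 activity can itself favour anterior neural fate, so the retina scored could reflect inhibition of both branches, though laboratories report mixed results on whether blocking both promotes retina.

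Would the existing controls reveal that? The westerns examine only the BMP branch. Absent brachyury argues against mesoderm induction, but it would be absent whether Smad2 signalling were intact or blocked. Every planned result could look right while the attribution was wrong.

The host eye field also supplies signals, but YFP-only grafts share that environment, so the comparison holds for caps placed there. More grafts would only tighten an estimate whose meaning remained uncertain.

I would spend the week, before grafting, on one specificity test: blot phospho-Smad2 and total Smad2 in receptor-injected and YFP-only caps. Because basal signal may be too faint to show a decrease, include sibling caps given a brief, submaximal activin pulse. Run 500 pg beside two lower doses, reading phospho-Smad1/5/8 from the same lysates.

If 500 pg leaves Smad2 signalling intact, we run your draft unchanged. If it suppresses Smad2, we graft at a lower dose that spares it while still suppressing BMP signalling. If no dose separates the two, we proceed at 500 pg and you report the retina as formed under combined pathway inhibition.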